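RNA sequencing supplies gene sequences for building spider family trees. Specimens stored for years in 95% ethanol at room temperature seem hopeless, but can yield thousands of sequences, probably because dehydration slows breakdown and overlapping fragments suffice.

Alkaline extraction seems equally hopeless for sequencing tuberculosis cultures, since it separates strands that library preparation needs paired. Yet cleaned GenoLyse extracts work, for unexplained reasons. Both materials remain readable after apparently disqualifying treatment.

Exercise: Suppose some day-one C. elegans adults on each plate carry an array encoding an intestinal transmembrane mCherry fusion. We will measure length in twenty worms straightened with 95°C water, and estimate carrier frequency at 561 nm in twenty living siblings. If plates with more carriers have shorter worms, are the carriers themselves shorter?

Solution: A second sample is standing in for the processed one. Such substitutions are often unnecessary, because detectable features can outlast the specimen. The heated worms correspond to the pickled spiders or alkaline extracts. Ignoring their fluorescence loses the individual pairing, so crowding or food could explain the correlation.

Measure both traits in each heated animal. Brief 95°C fixation generally preserves membrane-anchored reporters and, by an unknown mechanism, nearly eliminates gut autofluorescence at 488 and 561 nm. It damages soluble reporters and reshapes the lumen, so validate first. Try exposures from seconds to a minute, cool promptly, and compare known carriers and untagged worms with live siblings at identical settings. Carriers should remain unmistakable.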